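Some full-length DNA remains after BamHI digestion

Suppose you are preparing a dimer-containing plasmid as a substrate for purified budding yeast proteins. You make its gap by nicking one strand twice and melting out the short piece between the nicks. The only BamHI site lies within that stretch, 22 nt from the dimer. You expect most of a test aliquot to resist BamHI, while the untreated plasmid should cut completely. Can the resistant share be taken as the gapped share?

Yes. Resistance misleads when the sample comes from a ligase-free yeast replication reaction, where some lagging-strand daughters survive a cut just past the lesion and get counted as re-primed DNA. Your gap is made by nicking and melting. Nothing has been replicated, so there are no lagging-strand daughters to survive.

Digest the preparation beside the untreated plasmid and confirm that the control cuts completely. Divide the resistant signal by the total of resistant and cut DNA, and record that as the gapped fraction. Then use the substrate as planned.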